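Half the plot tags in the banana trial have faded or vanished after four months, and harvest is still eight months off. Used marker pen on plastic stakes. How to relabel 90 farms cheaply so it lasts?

Use aluminium tags cut from drink cans, with the code pressed in using a ballpoint pen. They cost almost nothing, and indented writing cannot fade.

1. Cut strips about 3 by 8 cm, fold the sharp edges and punch a hole. Emboss the farm and plot codes over cardboard. Make two per plot plus 10 percent spare, or about 600 if each farm has three plots, and bag them by farm.

2. Confirm each plot against the planting records, surviving tags and the farmer's account. Flag doubtful plots rather than guessing, and check them again at bunching.

3. Fix one tag with galvanised wire to a durable, waist-high post, clear of hoes and weeds. Tie the second loosely around the first plant, leaving room for growth. Avoid leaf stalks, which die back and get pruned.

4. Paint each post top with exterior oil paint, one colour per plot letter. Painted stones are better where termites or firewood collectors take posts.

5. Sketch and photograph the layout, counting mats from a permanent landmark, and leave the farmer a copy. This identifies the plots even if every tag goes.

If labour is short, buy soft aluminium nursery tags instead. Visit the worst affected farms first, while memories are fresh, then check the tags every couple of months and label each bunch stalk after flowering.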